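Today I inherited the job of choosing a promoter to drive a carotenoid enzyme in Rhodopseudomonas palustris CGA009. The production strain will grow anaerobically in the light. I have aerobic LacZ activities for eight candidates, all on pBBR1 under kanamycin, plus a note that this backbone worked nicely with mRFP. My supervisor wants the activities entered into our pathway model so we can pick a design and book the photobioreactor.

The model will treat these activities as promoter strengths, but they also reflect how many cells hold plasmid. In this strain, kanamycin can maintain pBBR1-mRFP well and still leave less than one plasmid per chromosome with lacZ cargo or an RSF1010 origin. That reassuring note therefore settles little. I'll default to gentamicin at 300 µg/mL and validate it before modeling.

First, I'll expose wild type to each antibiotic under our conditions, record the time to arrest, and plate without drug for ten days. I expect kanamycin to act more slowly and leave survivors, although weak killing is an unproven explanation for plasmid loss.

Second, I'll reverse the marker cassette or separate it from the reporter with an rrnC terminator. Read-through can inflate apparent promoter activity severalfold.

Third, and most important, I'll pilot the exact origin, marker and cargo. That means both the lacZ reporter and the enzyme construct, since neither predicts the other.

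Fourth, I'll extract total DNA at mid-exponential phase and run qPCR for the marker and dxs, with standard curves at 90–110% efficiency. Copy number equals marker copies divided by dxs copies. Anything below one is poorly maintained.

Fifth, I'll compare independent transformants and revived stocks. Any fluorescent versions go through flow cytometry, because even well-maintained pBBR1 can leave about a fifth of cells dark.

Sixth, I'll repeat the checks phototrophically, measuring expression by RT-qPCR or enzyme assay because common fluorescent proteins need oxygen. Copy number can shift greatly between modes, and gentamicin's maintenance advantage in the light is only inferred.

If maintenance is poor, I'll change marker before raising the dose, which slows growth without known benefit. Integration into the native plasmid is my fallback, provided I confirm segregation phototrophically.

The evidence behind this default is thin, so kanamycin constructs that pass can stay. Otherwise, I'll rebuild and remeasure before choosing a promoter.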